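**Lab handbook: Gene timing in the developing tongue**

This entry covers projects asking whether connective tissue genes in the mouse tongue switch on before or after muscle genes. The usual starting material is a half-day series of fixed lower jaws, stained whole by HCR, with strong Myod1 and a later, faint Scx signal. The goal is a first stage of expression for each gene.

1. **Date both genes on fresh-frozen sections.** This matters most, because fixed whole mounts can overlook weak facial transcripts and suggest a false sequence.
2. **Include the stages that looked empty.** Neither stronger probe nor a well-stained limb proves them negative.
3. **Freeze staged, unfixed heads promptly in OCT.** Speed preserves RNA.
4. **Collect 14 µm sections across the whole tongue.** Gaps can skip small domains.
5. **Fix slides in cold 4% paraformaldehyde for 15 minutes.** This retains the RNA. Permeabilize in 50%, 70% and twice 100% ethanol, five minutes each, then rinse in PBS.
6. **Prehybridize for 10–30 minutes at 37°C, then run HCR with both probe sets at 4–16 nM.** Co-staining compares the genes in identical tissue.
7. **Score against no-probe slides, moving younger until signal is lost.** Agreement across adjacent sections and several embryos guards against background.
8. **Record earliest detection and preparation.** A tie leaves the order unknown. The whole-mount delay is supported only for one gene in one region, so check yours against stage-matched sections.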